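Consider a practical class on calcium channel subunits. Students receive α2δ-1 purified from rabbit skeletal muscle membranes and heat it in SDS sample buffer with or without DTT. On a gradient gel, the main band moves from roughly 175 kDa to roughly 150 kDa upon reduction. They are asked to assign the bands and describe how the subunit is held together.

Begin with the source of the protein, because it determines how the gel should be read. This material comes from muscle membranes, and native, membrane-anchored α2δ-1 is normally cleaved into α2 and δ chains that remain joined by disulphide bonding.

A downward shift is misleading with soluble, C-terminally truncated α2δ-1 secreted from HEK293 cells. That material can run about 20 kDa lower after reduction while mostly uncleaved, so it requires a C-terminal blot and paired mass measurements. The class has the native subunit, and the conventional interpretation applies without those additions.

Estimate each size from a plot of log marker mass against migration, using markers that bracket the bands. Assign the 175 kDa band to linked α2δ and the 150 kDa band to α2 after δ has been released. The small, glycosylated δ chain runs much farther down and may stain weakly. Report the sizes as apparent values, since glycans affect mobility, and describe the subunit as two disulphide-linked chains cut from one precursor.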